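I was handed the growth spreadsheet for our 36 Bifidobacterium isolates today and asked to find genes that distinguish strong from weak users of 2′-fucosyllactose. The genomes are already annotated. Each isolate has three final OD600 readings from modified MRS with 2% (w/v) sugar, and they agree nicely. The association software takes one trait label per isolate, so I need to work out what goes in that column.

Every gene hit will depend on those labels, and I can't assign them yet. Biomass can drop as this sugar increases, so 2% might hide nearly half an isolate's best yield. I could end up hunting for missing genes in a capable utilizer. Evidence for the drop is narrow, so I'll check our isolates at 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, in biological triplicate for about 72 hours. I'll plot blank-corrected final OD against concentration, confirm the peaks independently, and assign labels from those before running the association.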